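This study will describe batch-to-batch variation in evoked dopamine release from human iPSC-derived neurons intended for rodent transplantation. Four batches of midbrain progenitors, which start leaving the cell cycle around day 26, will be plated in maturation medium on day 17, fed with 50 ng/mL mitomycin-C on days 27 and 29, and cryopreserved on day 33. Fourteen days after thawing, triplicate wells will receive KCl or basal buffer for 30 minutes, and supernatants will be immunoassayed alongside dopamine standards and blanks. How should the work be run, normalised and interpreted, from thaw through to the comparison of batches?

I start with the cells making the dopamine. Could mitomycin-C injure them? The dose is only about 150 nM, arrives after cell-cycle exit begins, and chiefly harms replicating cells. With 18 days before testing, major suppression of release seems unlikely, although a slower batch might lose more progenitors.

Once released, dopamine can be taken back up, metabolised or oxidised. Reuptake is part of the phenotype, so I am measuring net accumulation. Oxidation during storage could distort comparisons, but is easily prevented.

I would go ahead, recording viability at thaw, plating equal viable densities and feeding identically for 14 days. After washing off the medium, I would apply equal volumes of warm, calcium-containing buffer for 30 minutes, either basal or with about 56 mM KCl replacing sodium chloride. I would collect onto ice with kit-compatible stabiliser, clarify, freeze, and assay the batches together against buffer-matched standards. Then I would convert concentrations to amounts, subtract basal from stimulated, and report release both per cell plated and per surviving tyrosine hydroxylase-positive neuron, separating yield from function. Batch means and their spread, set against well-to-well scatter, will describe variation at this maturity, without establishing graft potency.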